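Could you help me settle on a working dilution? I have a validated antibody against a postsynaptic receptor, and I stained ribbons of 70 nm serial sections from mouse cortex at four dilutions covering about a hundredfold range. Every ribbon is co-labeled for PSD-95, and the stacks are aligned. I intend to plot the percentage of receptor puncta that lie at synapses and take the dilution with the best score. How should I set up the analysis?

Choose the dilution that preserves detected synapses per unit volume. With the detection below, your percentage will probably stay roughly level, because synaptic and nonsynaptic puncta vanish together. Density can meanwhile drop two- to eightfold, so your best score could belong to a stain that misses most synapses.

1. Convert each channel to p = Φ((intensity − mean)/SD), using its own image statistics and the standard normal cumulative distribution Φ.
2. Multiply probabilities over 0.2 × 0.2 µm, requiring signal in two consecutive sections.
3. Combine receptor and PSD-95 probabilities within 0.2 µm. Try a cutoff of 0.9, inspect a small region, and then keep the cutoff fixed.
4. Divide detected synapses by volume for density, and by receptor puncta for synaptic fraction.
5. Stop diluting before density falls, unless the fraction improves substantially.

Save the fraction for ranking different antibodies against your receptor. The evidence for its flatness comes from only a few series, so plot both measures and repeat the stain before believing a small peak.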